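Anyone assembling transcripts from sequencing reads would assume that identical input makes a fair test of programs. Yet lightly trimmed reads suit Trinity and handicap SOAPdenovo-Trans, probably because leftover errors trouble it more. A ranking partly measures how well the common preparation fits each entrant.

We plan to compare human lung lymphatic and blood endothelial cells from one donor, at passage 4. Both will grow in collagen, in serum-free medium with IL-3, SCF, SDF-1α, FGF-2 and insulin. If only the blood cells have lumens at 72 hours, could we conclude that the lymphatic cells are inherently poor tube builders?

Here too, a single condition serves unlike candidates and may penalize one.

| Assembly | Culture |
|---|---|
| Light trimming | Five-factor medium |
| Trinity | Blood cells, which the recipe suits |
| SOAPdenovo-Trans | Lymphatic cells, possibly underrated |

The conclusion would therefore be premature. Dermal lymphatic cells in this medium mostly make cords that seem to disassemble, yet four added drugs give them open, branched networks without VEGF-C. Whether lung cells behave likewise needs testing.

Run factors-only gels beside gels given 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin from the first feed. Refresh at 48 hours and examine confocal cross-sections at 72. Open lumens in the supplemented gels would show that the cells can build tubes.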